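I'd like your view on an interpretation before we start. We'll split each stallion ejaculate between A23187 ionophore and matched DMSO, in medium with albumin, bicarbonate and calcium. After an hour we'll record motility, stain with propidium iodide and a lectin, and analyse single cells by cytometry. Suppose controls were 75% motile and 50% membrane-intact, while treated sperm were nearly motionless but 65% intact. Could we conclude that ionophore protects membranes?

Most people would ask about the solvent, but your matched DMSO control covers that.

My concern is that you would compare subsets, and the treatment could change who gets into them. Unequal recovery then passes for biology. It happens with crab hormone-storage organs, which become fragile at the molt: losing their hormone-rich regions during dissection can imitate secretion at just that stage.

Your incomplete specimen would be the control. Its motile sperm bind head to head and fall outside the gate, whereas ionophore stops them swimming and frees live cells to be counted. Your hypothetical figures contain the warning, since a sample can hardly be 75% motile and only half alive.

So you couldn't claim protection. In capacitating medium, live staining makes motile samples look about 20–30 points less intact than they are, enough to explain your whole difference, and it exaggerates their total acrosome reaction. Give both groups a fixable viability dye for 30 minutes and fix in 2% paraformaldehyde. Wash, break up the clumps with 1% Triton X-100 for ten minutes, wash, and stain with FITC-PSA in Accumax. Compare treatments only when control integrity comes within about four points of total motility or exceeds it.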